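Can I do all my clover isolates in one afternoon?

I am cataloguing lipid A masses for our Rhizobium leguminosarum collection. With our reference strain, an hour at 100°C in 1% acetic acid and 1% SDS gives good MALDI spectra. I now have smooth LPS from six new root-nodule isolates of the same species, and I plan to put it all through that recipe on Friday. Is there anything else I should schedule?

Best answer: Schedule a pilot, because an isolate can need roughly quadruple the acid, detergent and time that its relatives do. Nobody knows how often, and MALDI barely sees uncleaved LPS. Treat a little of each, then silver-stain a gel of equal treated and untreated loads. Any surviving ladder should be fainter than tenfold-diluted untreated LPS. Otherwise, try 2% of both reagents, then 4%, sampling hourly for four hours. Adopt the gentlest treatment that clears the ladder. Verify escalated spectra against a separate preparation heated in 1 M acetic acid at 100°C for 1.5 to 4 hours.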